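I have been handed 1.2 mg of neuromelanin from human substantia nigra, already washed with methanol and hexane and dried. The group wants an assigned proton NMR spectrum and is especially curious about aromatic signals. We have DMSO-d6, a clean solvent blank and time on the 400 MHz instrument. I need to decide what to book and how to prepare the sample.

Only about 5% of this pigment dissolves, so loosely held traces can rival its signals, and my blank cannot reveal them. I'll stir very slowly in 0.7 mL DMSO-d6 for 48 hours, without sonication, centrifuge, and record about 8,000 water-suppressed scans of the supernatant. Crucially, I'll keep the pellet and extract it two or three more times, acquiring identically. Anything that washes out, as I expect at 7.2 ppm, gets no pigment assignment. Before labelling the survivors, I'll run a diffusion spectrum and question whatever moves faster than the pigment's dolichol signal at 5.1 ppm.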